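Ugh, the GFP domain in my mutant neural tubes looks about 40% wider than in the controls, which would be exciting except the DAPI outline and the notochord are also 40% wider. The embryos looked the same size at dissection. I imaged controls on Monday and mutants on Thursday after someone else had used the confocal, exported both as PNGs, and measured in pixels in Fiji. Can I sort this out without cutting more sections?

Yes, almost certainly. When the GFP domain, tube and notochord all grow by the same 40%, the likeliest cause is a different pixel size, probably because the zoom, objective or frame size was changed before Thursday. Resizing during PNG export could do the same.

Open the original confocal files in Fiji through Bio-Formats and compare pixel widths under Image > Properties. If Monday's is about 1.4 times Thursday's, that's your answer. If they match, compare the PNG dimensions with the originals to check for resizing. Either way, remeasure in microns from the originals, since PNGs usually lose the calibration.

If you only have the PNGs, use Analyze > Set Scale on any embedded scale bar, separately for each day, or reimage the existing slides in one session with identical settings. Meanwhile, you can divide GFP width by neural tube width in each section, which cancels out magnification. From your numbers, I'd expect that ratio to show no expansion.

If the 40% survives calibration, check that the sections are from the same axial level and aren't oblique or squashed before calling it a phenotype. Next time, load your settings from a saved control image and put both genotypes in each session.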